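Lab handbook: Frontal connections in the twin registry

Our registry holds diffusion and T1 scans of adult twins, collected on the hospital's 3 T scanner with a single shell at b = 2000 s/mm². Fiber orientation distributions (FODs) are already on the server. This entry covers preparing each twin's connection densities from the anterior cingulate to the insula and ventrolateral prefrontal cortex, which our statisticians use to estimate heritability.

1. Track normally first. The cingulum, forceps minor and anterior thalamic radiation can divert these crossing streamlines, making real connections look absent. Continue only if lateral routes are scarce and intervening FODs point mainly anterior–posteriorly.
2. Mark the crossing on a template. Coronally, at the cingulate sulcus's anterior tip, draw a horizontal line from the top of orbitofrontal cortex to the cingulate surface. Build a square above it and extend equally forward and backward into a cube. Keep only white matter, because boundaries align poorly.
3. Align everyone's voxels and orientations, and sample a few hundred shared directions, so amplitudes are comparable.
4. **Within the mask, in native space, calculate F′(v,d) = F(v,d) / SD(v,d).** SD is the across-participant standard deviation of amplitude at voxel v and direction d. This essential step strengthens faint but consistent orientations.
5. Retrack with identical settings. Gains should concentrate in the two targets, since uniform gains suggest mere flattening.
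6. Compare trajectories with tracer anatomy and archive both results, because evidence is thin and multi-tissue deconvolution remains untested.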